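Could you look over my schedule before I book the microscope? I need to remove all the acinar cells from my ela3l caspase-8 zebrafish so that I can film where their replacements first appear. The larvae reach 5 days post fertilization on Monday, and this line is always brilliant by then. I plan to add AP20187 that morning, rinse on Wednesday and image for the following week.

Move dosing to Wednesday, using 5 µM, and rinse on Friday, covering days 7–9. On Monday the pancreas will still be in its developmental burst of division. Treating then leaves a small remnant, probably cells yet to express the transgene, whose regrowth could dominate your movies.

Give siblings 48-hour EdU pulses ending two and four days after rinsing. If labeled acinar cells are common, postpone further rather than increasing the dose. Book through day 8 after washout, because recovery accelerates around days 6–8. Watch the pancreatic head, where ela3l-negative cells are the likely, though unproven, source.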